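Activity goes unrecorded when its readout depends on a further event that need not occur. In amoebae, for example, autophagy is often scored by release of free GFP from a reporter protein. A two-color reporter can be cleaved while its fluorescent parts remain joined, so working autophagy scores near zero. The customary signal requires one more cut than the cells make.

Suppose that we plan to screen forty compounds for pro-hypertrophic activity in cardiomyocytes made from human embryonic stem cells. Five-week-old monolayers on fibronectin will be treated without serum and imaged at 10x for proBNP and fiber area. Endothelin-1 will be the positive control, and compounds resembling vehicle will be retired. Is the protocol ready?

Here gene induction is the first cut, and visible change is the additional one, so active compounds may be retired. In the closely related iPSC-derived cells, both readouts can miss two- to fivefold increases in NPPA or NPPB mRNA, and endothelin-1 itself can reduce fiber area while increasing staining intensity. For embryonic lines this is a suspicion, to be settled before screening.

1. Pilot vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1 in independent differentiations.
2. Measure both transcripts at 24 hours, confirming that bryostatin-1 gives a moderate rise.
3. In matched wells, image proBNP at 24 hours and fibers at 48.
4. Let imaging exclude compounds only if it reliably detects that moderate response. Otherwise, run qPCR on all forty before retiring any.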